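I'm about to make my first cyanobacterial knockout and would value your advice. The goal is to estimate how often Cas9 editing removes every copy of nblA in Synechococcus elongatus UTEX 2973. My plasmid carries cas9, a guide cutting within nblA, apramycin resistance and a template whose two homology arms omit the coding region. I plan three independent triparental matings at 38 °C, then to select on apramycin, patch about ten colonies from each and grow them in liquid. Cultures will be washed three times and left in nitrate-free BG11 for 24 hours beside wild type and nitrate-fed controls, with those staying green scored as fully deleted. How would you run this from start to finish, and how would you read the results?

I picture the cell receiving the plasmid. Cas9 cuts its several chromosomes, and it repairs them from the template or dies. Cas9 itself can be toxic, so colonies may be scarce.

Could it integrate the whole plasmid and fool me? A single crossover leaves an intact nblA, which remains a Cas9 target and should still cause bleaching. That makes it an unlikely source of green colonies.

Next, the washes remove its nitrate. Warm and illuminated, it induces nblA within hours and dismantles its phycobilisomes, so 24 hours should suffice. With some intact copies it should still bleach, although a rare remaining copy could escape notice. A dying cell might also stay green, so I want healthy cultures.

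I would mate at 38 °C with a no-cas9 control, select, patch, and grow to mid-log phase. I would then wash, match densities and starve without antibiotic under identical light and CO₂. Wild type should yellow and lose its 625 nm peak, while full deletions retain it and nitrate-fed controls keep growing. Your scoring should hold. I would confirm with flanking and internal PCR, count intermediates separately, report the fully deleted fraction of exconjugants per mating, and cure the plasmid from keepers.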